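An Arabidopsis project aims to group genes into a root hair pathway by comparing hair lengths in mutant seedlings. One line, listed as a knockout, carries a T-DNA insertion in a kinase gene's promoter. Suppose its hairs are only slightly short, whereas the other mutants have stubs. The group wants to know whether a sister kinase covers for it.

What is the usual approach, and where does it fall short?

Most groups would cross in a sister kinase mutant. That assumes the first line makes no protein, although its coding sequence is intact. In flies, the promoter deletion drpr^Δ5 stains negative yet gives adult head bands matching short Draper isoforms. Their identity and activity remain unproven.

How should the plant line be checked?

The fly finding may not carry over, so begin by blotting seedling roots beside wild type with a C-terminal antibody, looking for shorter products too. Include a confirmed protein null if available. Then cross the line to a deletion covering the gene and measure hairs beside insertion homozygotes and wild type. Shorter hairs over the deletion suggest residual activity, although equal lengths don't rule it out.

What follows if the hairs get shorter?

First try removing the coding region or an exon shared by all isoforms. Verify protein loss and measure again. Cross in the sister mutant if that null still has a mild defect.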